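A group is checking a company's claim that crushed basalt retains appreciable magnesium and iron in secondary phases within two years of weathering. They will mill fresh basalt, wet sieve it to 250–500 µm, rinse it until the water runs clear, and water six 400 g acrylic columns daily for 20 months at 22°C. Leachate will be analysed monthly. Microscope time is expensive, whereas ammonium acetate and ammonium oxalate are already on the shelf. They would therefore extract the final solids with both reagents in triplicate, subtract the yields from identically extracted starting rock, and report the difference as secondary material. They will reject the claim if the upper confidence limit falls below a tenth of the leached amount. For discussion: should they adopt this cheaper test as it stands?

We should ask whether a small difference would really mean that little secondary material formed. The acrylic should contribute essentially no magnesium or iron, and any algae growing in the light would probably hold little. Sieving and rinsing remove loose dust, which helps. Triplicates tell us about scatter, though they cannot expose a shared bias.

Now we can consider what else the reagents attack. Acetate displaces exchangeable magnesium, but also releases some from fresh mineral surfaces. Acid oxalate dissolves poorly crystalline iron phases, but also attacks magnetite and can dissolve olivine and glass. Subtracting the starting rock handles this only if the primary material remains equally extractable after 20 months.

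That is doubtful, because milling does more than set the grain size. It leaves damaged surfaces and adhering ultrafine particles that can survive a rinse to clear water. These are readily extracted, and they are also what daily watering removes first. We may therefore be subtracting a larger primary contribution than the final rock contains. As an illustration, if that contribution falls from ten units to five while five units of secondary material accumulate, we report zero. Replicates could agree closely and put the upper confidence limit below the threshold. The leachate cannot correct this, since it does not tell us which part of the rock dissolved.

We also risk missing products, because neither reagent efficiently recovers structural magnesium from clays or iron from well-crystallized oxides. Both errors favour rejecting the claim, although we cannot know their size in advance.

I am confident that they should not adopt the test as it stands. They can keep the columns and use the extractions as a screen, but should reject the claim only if electron microscopy with elemental analysis of sectioned starting and final grains also puts coatings and altered material below their threshold.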